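When does standardising a comparison bias it? Lung cells taken from tissue need supporting cells in culture, but the same support makes their stem-cell-derived counterparts lose identity. Growing both alike, for equally long, makes them seem less similar than they are.

Analysis settings can do this too. Recorded navigation neurons show a clearer collective pattern than simple simulations when their most active moments are selected, whereas random selection reverses the order. In each case, a supposedly neutral choice suits one party.

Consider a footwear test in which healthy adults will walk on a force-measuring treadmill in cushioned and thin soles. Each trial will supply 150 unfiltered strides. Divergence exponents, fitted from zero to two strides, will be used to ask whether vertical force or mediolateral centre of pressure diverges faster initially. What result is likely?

One interval is serving two responses, and whichever it fits worse will be misrepresented. The signals correspond to the cell types, and the interval to time in culture. Two strides roughly suits the mediolateral curve, but the vertical fit will be mostly plateau. Its slope will be too low, perhaps low enough to reverse the order.

The rapid rise in log divergence lasts roughly 0.5–0.75 stride for vertical force, 1.5–2 for mediolateral centre of pressure, and longer for anteroposterior, in a way that period does not predict. Therefore follow each curve, y, until it settles, and calculate R = max(y) − y(0). Fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R. Since this practical rule has no demonstrated advantage in reliability, verify that it brackets the steep portion in both shoes.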